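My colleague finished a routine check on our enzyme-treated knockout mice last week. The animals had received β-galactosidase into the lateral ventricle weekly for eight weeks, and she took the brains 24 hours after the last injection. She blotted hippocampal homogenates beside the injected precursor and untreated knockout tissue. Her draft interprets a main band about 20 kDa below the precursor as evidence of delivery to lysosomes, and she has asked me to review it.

Enzyme injected into a ventricle can take about two days to build up visibly in neurons. That matters when a previously untreated mouse gets one dose and is collected for staining the next day. Activity then lies mostly around vessels, and blank neurons can be mistaken for failed delivery. Such experiments need collection at 48 hours or beyond.

These mice, however, had been dosed for eight weeks. The enzyme is long-lived, and earlier doses had ample time to enter cells and be processed. Mature enzyme is expected to be detectable a day after the final injection of such a course, so her collection time is appropriate and no later cohort is needed.

Her reading of the blot is also the normal one. Lysosomal cleavage removes about 20 kDa, the precursor lane provides the size comparison, and the untreated lane checks specificity. I would approve the conclusion as written. It claims lysosomal delivery in hippocampal tissue and rightly leaves open which cell types contain the enzyme.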